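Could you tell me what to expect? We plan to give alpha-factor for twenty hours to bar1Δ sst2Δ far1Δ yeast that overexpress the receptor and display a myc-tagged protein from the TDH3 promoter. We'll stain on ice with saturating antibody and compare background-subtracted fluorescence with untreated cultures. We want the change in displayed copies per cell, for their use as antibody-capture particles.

Antibody running short won't compress your comparison, given that you stain at saturation. What catches my eye is a stimulus acting on the same cells that produce the measured protein. When protein stands in for some upstream event, a general change in production can masquerade as a change in that event. Pheromone boosts reporter per cell three- to fourfold in strains like yours, whatever the promoter and despite far1Δ. Because this depends on dose and Ste12, anyone inferring transcriptional regulation needs side-scatter normalization and constitutive comparisons.

You, though, want copies per cell, which is exactly what the stain reports. The additional protein is really on the surface, available to capture antibody. Expect roughly a threefold increase, with the exact figure depending on your protein and dose. Go ahead with the ordinary treated-to-untreated ratio, and report it uncorrected as the change in display per cell.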